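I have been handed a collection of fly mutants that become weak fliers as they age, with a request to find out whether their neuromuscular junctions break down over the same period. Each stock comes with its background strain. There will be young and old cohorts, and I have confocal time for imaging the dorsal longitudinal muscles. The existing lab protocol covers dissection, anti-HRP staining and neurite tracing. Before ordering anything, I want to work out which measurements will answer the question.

My first instinct is to look for shorter branches, but what would their absence tell me? HRP marks membrane, and membrane can outlast the synapses on it. In flies like these, I should expect arbors to stay level or lengthen even during decline. I could trace everything perfectly and wrongly clear the whole collection.

What I need is the proportion of boutons still carrying synaptic proteins. I will order antibodies to Synapsin for the presynaptic side and dPak for the postsynaptic side, and combine them with HRP at both ages. The primaries get 48 hours at 4°C.

Length depends on how much tissue I image, so I will always use one region of fiber D, going thirty 1 µm slices in from its anterior surface at 63× and 2.5× zoom.

The denominator needs the most care. If I locate boutons by Synapsin, they will all be Synapsin-positive by construction. I must finish tracing and marking boutons in HRP before opening the other channels. Then I will apply thresholds fixed from young controls and work out 100 × positive boutons / all boutons for each marker.

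I will also record density as 1,000 × boutons / length in µm. Growth alone would dilute that figure, so the raw counts belong in the same table.

Background strains can gain length and lose density too, which means that an old-versus-young difference within a mutant settles little. I need the genotype-by-age interaction against its own background, with length tested for increases as well as decreases. If marker loss exceeds the control's, I will report evidence of a maintenance defect, however large the arbor is. I will score flight in both cohorts, remembering that markers can fall without an obvious behavioral deficit.

I should not turn growth into a new rule, either. The evidence for it is thin, and some genotypes do shorten. A small pilot comes first, to show me the direction and size of the effects in these stocks.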